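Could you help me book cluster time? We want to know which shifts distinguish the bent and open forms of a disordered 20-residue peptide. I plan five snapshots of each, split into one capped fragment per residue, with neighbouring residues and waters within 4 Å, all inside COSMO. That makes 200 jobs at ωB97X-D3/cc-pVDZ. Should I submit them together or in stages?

Before counting jobs, consider what varies among your replicates. When each of a few samples preserves a different random environment, the groups spread out and begin to overlap. Taking a difference removes a constant error, but leaves that spread intact.

Your retained waters supply five such environments per form. They can wipe out most of the contrast, so you could spend the whole booking and wrongly report that bent and open are nearly indistinguishable. Not every lab finds this, which is a good reason to work in stages.

On the first day, run UCBShift-X, SPARTA+ and PPM. They cover fewer nuclei than DFT, but cost little and can separate states at least as well. Next, relax the snapshots with PM7 in frozen water, and pilot three residues with and without the waters, making 60 jobs. Compare the gaps between forms and the standard deviations within them separately. Unless water improves the separation, book the remaining 170 jobs in COSMO alone, and tolerate the underpredicted amide proton shifts. Analyse all nuclei in those jobs, because atom type won't tell you which are sensitive.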